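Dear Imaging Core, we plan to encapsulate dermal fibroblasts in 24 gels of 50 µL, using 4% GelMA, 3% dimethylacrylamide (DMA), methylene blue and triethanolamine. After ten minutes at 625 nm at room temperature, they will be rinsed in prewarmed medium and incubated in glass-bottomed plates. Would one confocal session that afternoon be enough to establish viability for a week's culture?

Thanks for the details. Your session would fall very soon after a chemical exposure that has no clear end. When a material solidifies before its reactive ingredients are used up, the leftovers go on acting on the cells, and the injury may take a day to appear.

With your cure, only about a fifth of the double bonds may have reacted. The prewarmed rinse would therefore heat cells that are still bathed in DMA, whose toxicity rises steeply with temperature, probably through faster uptake. Afternoon images could approve a batch that is badly depleted by morning.

Before booking, please arrange to cure and wash at 4 °C, and lower the DMA to 2% or less. Chill the moulds and medium, and put the lamp in a cold enclosure. Wash each gel twice for ten minutes in about 3 mL, change the medium, and only then incubate. Cold slows curing and also sets gelatine physically, so check that a blank gel lasts an hour at 37 °C. It can stiffen some formulations too, so chill every batch equally long and measure the modulus.

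Then book three sessions, on days 0, 1 and 7, with a few room-temperature gels for comparison, as the support for cold processing is still limited. Even cold-processed gels may dip to about two-thirds viable on day one, so keep the last booking to look for recovery and spreading.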